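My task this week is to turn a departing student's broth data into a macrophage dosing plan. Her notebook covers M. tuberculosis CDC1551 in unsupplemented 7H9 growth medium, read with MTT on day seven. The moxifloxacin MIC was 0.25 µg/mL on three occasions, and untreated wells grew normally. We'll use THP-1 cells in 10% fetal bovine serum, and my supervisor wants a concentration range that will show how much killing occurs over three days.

Moxifloxacin targets DNA gyrase, outside the folate pathway, and that decides how I treat these numbers. With a sulfonamide, this strain would worry me. Its MetH is defective, so vitamin B12 from host cells can silence the fallback enzyme MetE and leave folate trapped. I would then want MICs in plain, B12 and B12-plus-methionine broth, next to a MetH-intact strain. But that sensitization concerns antifolates, and it gives me no reason to repeat her work.

I'll take 0.25 µg/mL as my anchor and dose at 0.25, 1, 4, 16 and 32 times the MIC. That comes to about 0.06, 0.25, 1, 4 and 8 µg/mL. Each dose gets triplicate wells, with vehicle controls and a parallel check on THP-1 viability.

I'll plate lysates when treatment starts and 72 hours later, then express killing as the log10 starting count minus the log10 final count. The vehicle wells will show how the strain fares in these cells without drug. The plan can go to my supervisor today.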